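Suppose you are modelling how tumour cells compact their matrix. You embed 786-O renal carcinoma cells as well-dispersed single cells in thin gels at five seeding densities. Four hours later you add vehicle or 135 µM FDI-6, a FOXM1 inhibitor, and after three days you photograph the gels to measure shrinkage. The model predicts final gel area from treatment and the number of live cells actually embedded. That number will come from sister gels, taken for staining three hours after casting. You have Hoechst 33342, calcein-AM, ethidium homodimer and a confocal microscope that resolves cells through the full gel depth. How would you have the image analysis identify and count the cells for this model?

The sister gels are taken at three hours and the drug goes in at four, so the counted cells never meet FDI-6. Any fluorescence, precipitation or toxicity at 135 µM therefore cannot affect this measurement. Three hours also leaves little time for division or spreading, so I expect mostly separate, rounded cells.

A cell leaving the pipette can end up alive in the gel, die during casting, or sink through and attach to the dish. Hoechst would label all three, so a plain nuclear count would overstate the predictor. Settling also makes any single plane unrepresentative, while a projection merges cells lying above one another. Full-depth stacks with defined gel boundaries deal with position, leaving viability to the dyes.

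Calcein-AM then has to reach each cell, be cleaved and stay inside. Penetration should be easy in thin gels. Renal cells can export the dye, but partial efflux should only dim them, which matters little when counting objects well above background. A recently damaged cell may retain some calcein, but ethidium in its nucleus will exclude it. Cytoplasmic fragments may also glow green, but they lack a nucleus.

In the software, one cell could become two objects, or two become one. Touching cytoplasm is the usual reason to segment nuclei first, but these cells are well dispersed. Lobed or double nuclei in a carcinoma line could instead inflate the count, so the cell body is the more direct unit.

I would segment calcein-positive bodies in three dimensions and count each once if it lies within the gel, contains Hoechst-stained nuclear material and lacks nuclear ethidium. I would scale counts from systematically spaced fields to the whole gel and give the model the sister-gel mean for each density and casting. My one check would be to score a few stacks by hand at the lowest and highest densities, looking for merged neighbours and missed dim cells. I am confident this will suit such early, dispersed cultures.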